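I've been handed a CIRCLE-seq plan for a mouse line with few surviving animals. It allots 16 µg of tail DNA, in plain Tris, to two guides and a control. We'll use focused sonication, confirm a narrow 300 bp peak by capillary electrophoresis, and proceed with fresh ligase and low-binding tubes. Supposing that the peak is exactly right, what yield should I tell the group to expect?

The checkpoint measures something different from what the following steps demand. Whenever that is so, a sample can pass beautifully and still disappear downstream, and the step that passed is the last one anybody suspects.

Our trace will report length. Survival through the exonucleases requires an adapter at each end, so halving the fraction of ligatable ends would quarter the survivors. Sonication may leave many ends in poor condition. That explanation is unproven, but a good peak certainly doesn't guarantee a good yield.

The nominal recovery of 1% would give 160 ng, and a poor sonication preparation could give a tenth of that or less. We need 750 ng. Having seen a perfect trace, the group would probably decide that the preparation was fine and that we must take more tissue from these scarce mice.

I'll tell them to expect too little from the plan as written, and that the yield can be changed by changing how we fragment. An enzymatic digest can give around 7%, which would be about 1.1 µg of circles. I can't derive that number, and it rests on narrow experience, so I'll test it on an ordinary mouse's tail DNA, extracted identically and kept EDTA-free. After a short time course to reach 300 bp, I'll convert 3.5–4 µg into circles and divide output by input. At about 5% or more, we go ahead with the 16 µg and leave the animals alone.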